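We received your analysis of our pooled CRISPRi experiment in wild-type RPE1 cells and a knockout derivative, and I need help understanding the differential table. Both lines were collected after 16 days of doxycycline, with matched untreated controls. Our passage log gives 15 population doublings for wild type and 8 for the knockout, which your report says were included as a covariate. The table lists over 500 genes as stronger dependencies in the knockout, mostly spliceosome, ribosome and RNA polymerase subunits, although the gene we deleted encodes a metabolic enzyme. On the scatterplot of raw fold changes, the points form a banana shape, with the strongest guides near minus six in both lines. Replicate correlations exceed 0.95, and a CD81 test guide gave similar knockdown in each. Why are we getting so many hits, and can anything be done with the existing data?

Most of those hits are probably an artefact of how our analysis handled doublings. The adjustment expects the knockout to show about half the depletion of wild type, but the strongest guides reach a floor near minus six in both lines. Core essential genes therefore look disproportionately depleted in the knockout. The banana shape fits this, and your CD81 result argues against unequal knockdown. A linear covariate cannot remove that curve, and replicates share the bias.

The existing data are still useful, and I would reanalyse them as follows:

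- Calculate fold changes against each line's untreated control, and estimate each guide's doublings as culture doublings plus its log2 fold change.
- Align these across all treated samples with cyclic LOESS to straighten the banana, then convert back to counts.
- Test the genotype by treatment interaction in DESeq2, requiring agreement between at least two guides. If corrected fold changes now follow a slope near one, drop the doublings covariate to avoid correcting twice.
- Mark guides at the floor in both lines as unresolved, and rely on weaker guides for those genes.

If this explanation is right, the spliceosome, ribosome and polymerase enrichment should largely disappear. The correction assumes that most guides behave alike in both lines, so it could also hide a real global difference. Please set the current table aside meanwhile.

If you froze wild-type cells near eight doublings, around day eight or nine, sequencing them would give a better matched comparison. Otherwise, repeat with matched, earlier harvests only if the unresolved genes matter to you. Confirm the best remaining hits in competition assays, including the knockout with the enzyme restored to exclude a clonal effect.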